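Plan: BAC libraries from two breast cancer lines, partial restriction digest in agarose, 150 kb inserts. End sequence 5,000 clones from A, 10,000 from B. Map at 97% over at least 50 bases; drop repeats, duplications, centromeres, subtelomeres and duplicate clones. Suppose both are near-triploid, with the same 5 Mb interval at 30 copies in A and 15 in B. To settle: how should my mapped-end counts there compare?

Your counts depend on the interval's share of each line's DNA, multiplied by the number of ends sequenced. A near-triploid genome holds roughly 9.3 Gb. The interval contributes 150 Mb in A, about 1.6%, and 75 Mb in B, about 0.8%. Sequencing twice as many clones from B offsets its halved share.

Uneven cloning and mapping could disturb this, since restriction-site spacing, insert stability and repeat content all affect recovery. However, you are comparing the same sequence through the same procedure, so those biases should largely cancel. Averaging over 5 Mb also smooths local differences in digestion. Mimicking or hiding the copy-number difference would take a twofold bias specific to one library, which is unlikely with the same enzyme and insert size.

Removing duplicate clones could also flatten an amplicon if independent clones often shared both ends. Here you are drawing only about 80 clones from an interval with roughly a thousand or more sites for a typical six-base cutter, so such coincidences will be rare.

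Expect about equal raw counts: roughly 160 ends from each line before filtering, or perhaps 100 to 130 afterwards, depending on repeat content and read success. Because ends come in pairs, the sampling unit is the clone, and a difference of 20 to 30% between lines would be unremarkable. After normalizing to total mapped ends, A should show twice B's density, at about tenfold and fivefold their respective three-copy baselines.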